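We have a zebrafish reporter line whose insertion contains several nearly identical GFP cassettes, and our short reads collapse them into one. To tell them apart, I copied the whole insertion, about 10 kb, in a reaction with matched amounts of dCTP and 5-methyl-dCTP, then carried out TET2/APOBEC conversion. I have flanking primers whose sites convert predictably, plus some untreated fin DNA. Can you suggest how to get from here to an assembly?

Keep the 5-methyl-dCTP out, because it belongs in your next PCR too. With only the four usual nucleotides, a converted insertion of this size may never give a band. The analog can make amplification efficient, and because it goes in opposite G, the differences between cassettes are retained.

Pick a long-range enzyme that accepts both uracil templates and methylated nucleotides. Give it 100 µM dCTP, 100 µM 5-methyl-dCTP, 200 µM of each other dNTP, 0.3 µM of each primer and about 2 mM magnesium. After two minutes at 94 °C, repeat 15 seconds at 94 °C, 30 seconds of annealing and 10–15 minutes at 65–68 °C.

Experience with this rescue is slim and may not transfer to your locus, so set up a twin tube with the usual dNTPs. Sample both over cycles 15–30 and use the earliest adequate full-length band. If both disappoint, try other methylated fractions before cooling the extension.

Aim for at least 100-fold coverage per template, combine ten or more templates, and restore the original bases using reads from your fin DNA.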